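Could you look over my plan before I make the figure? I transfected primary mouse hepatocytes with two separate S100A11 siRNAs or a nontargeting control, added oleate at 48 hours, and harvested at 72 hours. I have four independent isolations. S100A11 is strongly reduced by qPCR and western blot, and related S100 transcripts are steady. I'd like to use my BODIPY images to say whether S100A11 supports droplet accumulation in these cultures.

Your validation suits that question. The extra concern with S100A11 arises after weeks or months of knockdown in a mouse's liver, where S100A10 protein can decline without a change in its transcript. Your experiment ends after three days in a dish, conditions that leave S100A10 intact, and your claim concerns those same cells. Go ahead as usual.

1. Segment coded images using identical settings.
2. Calculate droplet number and area per cell, and confirm that viability is comparable.
3. Average the wells within each isolation, giving four biological replicates.
4. Compare each siRNA with its control, paired by isolation, and adjust for the two comparisons.

If both siRNAs reduce droplets, conclude that S100A11 supports lipid accumulation in these cultures. You need no additional knockdown group.

Should you move into mice, blot S100A10 in the treated livers, because losing it could inflate a fibrosis benefit or hide tumor protection. Evidence there is limited and findings vary between labs, so you would need to check your own model.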